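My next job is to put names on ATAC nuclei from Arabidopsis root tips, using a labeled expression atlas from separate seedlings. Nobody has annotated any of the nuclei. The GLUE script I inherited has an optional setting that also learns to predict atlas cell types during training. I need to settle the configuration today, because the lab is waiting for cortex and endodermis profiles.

I'll leave that setting off. Training an embedding to classify RNA cells usually does nothing for transfer to ATAC, and GLUE tends to lose accuracy even on shared types. Sharper atlas clusters would give me false comfort. Instead, I'll integrate without labels, then name each nucleus by majority vote of its 30 closest RNA cells. This guidance comes from mammalian tissue, so roots could differ. To find out, I'd need independently annotated nuclei from held-out samples, with mean per-type recall improving beyond run-to-run noise. Until then, the default stands.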